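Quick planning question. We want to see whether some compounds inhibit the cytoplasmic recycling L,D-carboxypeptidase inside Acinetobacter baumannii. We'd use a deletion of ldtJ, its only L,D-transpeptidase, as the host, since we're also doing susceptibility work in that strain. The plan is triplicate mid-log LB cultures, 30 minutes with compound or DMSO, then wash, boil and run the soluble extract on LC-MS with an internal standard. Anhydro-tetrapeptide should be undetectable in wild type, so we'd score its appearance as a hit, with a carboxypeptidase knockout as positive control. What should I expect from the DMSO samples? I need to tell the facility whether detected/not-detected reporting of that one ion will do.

The ion being scored begins as a tetrapeptide stem in the wall. Lytic transglycosylases release it on an anhydro sugar, AmpG imports it, and cytoplasmic enzymes remove the sugars and the terminal D-alanine. Its abundance reflects the balance between supply and removal, so being undetectable in wild type only means that removal keeps the pool below the instrument's limit in that strain.

The host here differs on the supply side. L,D-transpeptidases consume tetrapeptide stems, releasing the fourth residue as they form 3–3 crosslinks, exchange amino acids or hydrolyze the stem to a tripeptide. With the only such enzyme deleted, material that would have returned already shortened should return as tetrapeptide. The carboxypeptidase then has more to process, and its substrate could rise with no inhibitor present. I can't predict the size of that rise, because the enzyme may have spare capacity, but even a modest one could cross a detection threshold.

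Further along, washing removes fragments shed into the LB, so the medium is a minor worry. Boiling stops the enzymes, but it also extracts periplasmic fragments that have never met the carboxypeptidase, which could add to the baseline. AmpD can divert some substrate into free tetrapeptide, though the knockout will show whether the chosen ion accumulates enough to be useful. The internal standard handles variation in recovery and ionization. Neither that standard nor the knockout establishes that untreated ldtJ cells are blank.

So I would expect the DMSO samples might well contain anhydro-tetrapeptide, probably less than the knockout does. If they do, yes-or-no reporting would make vehicle, inactive compounds and real inhibitors all look alike, and a baseline near the limit would produce sporadic false hits.

Tell the facility that you need integrated peak areas for that ion and the internal standard in every sample. Normalize the ratio to harvested biomass, and score a hit as an increase over the matched ldtJ DMSO triplicates that clearly exceeds their scatter. The same injections supply those numbers, and they remain usable if the baseline turns out to be blank.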